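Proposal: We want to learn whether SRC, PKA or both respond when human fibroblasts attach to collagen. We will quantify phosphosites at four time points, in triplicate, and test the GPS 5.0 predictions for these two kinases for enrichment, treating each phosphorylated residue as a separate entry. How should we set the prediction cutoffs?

Review: Whenever trimmed lists must distinguish two candidates, I ask what survives the trimming. Models that rank the same items highest can become more alike as the threshold rises. That may be why GPS 5.0 tyrosine kinase sets overlap more at a 4% false-positive rate than at 15%.

For this to happen, however, a site must be eligible for both lists. SRC is scored on tyrosines and PKA on serines and threonines. Because your entries are individual residues, the intersection is empty at every cutoff.

Use the customary high stringency to limit false predictions, which means 4% for SRC and 2% for PKA. Then run the enrichment at each time point as proposed.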